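Gradient centrifugation is meant to separate single ribosomes from pairs. Yet in bacteria with long hibernation promoting factor, which couples ribosomes, the single fraction can be rich in pairs after dialysis. The factor probably captures free partners once separation is over.

Troponin exchange is meant to give heart muscle an unphosphorylated version of that protein. After a night with ATP, however, excess phosphate can appear, probably added by resident kinases. Both preparations seem to drift because their active ingredients stay together.

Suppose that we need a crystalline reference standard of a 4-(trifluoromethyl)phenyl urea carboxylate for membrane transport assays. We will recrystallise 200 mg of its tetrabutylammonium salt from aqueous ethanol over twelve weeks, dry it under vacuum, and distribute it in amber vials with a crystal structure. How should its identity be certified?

Here too, a preparative step leaves time for further change. The salt stands with water as troponin does with ATP, and a certificate based on the synthesis could credit the parent with a product's activity. Drying afterwards would reverse nothing.

Although the evidence is limited, the aryl CF₃ in such a salt can be replaced by carboxylic acid during this kind of crystallisation. Certify the harvested material itself. Obtain accurate masses from washed crystals and mother liquor, checking for a deficit of 23.998 Da, and confirm the fluorine NMR signal near −60 ppm. Exclude a planar carboxyl group in the difference map before modelling CF₃ disorder. If conversion appears, start again with fresh material and try rapid growth in dry solvent.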